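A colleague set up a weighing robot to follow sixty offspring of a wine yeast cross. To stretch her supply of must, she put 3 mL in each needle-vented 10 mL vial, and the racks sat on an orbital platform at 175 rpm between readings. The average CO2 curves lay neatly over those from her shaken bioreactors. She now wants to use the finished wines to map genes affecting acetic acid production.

Rerun the cross with 5 mL per vial and the platform switched off, which is the most repeatable arrangement tested. Robotic weighing cannot remove the scatter that shaking creates, probably through oxygen uptake.

At 3 mL, shaking also pushes acetic acid and acetaldehyde well outside the range of wine, so she could end up mapping a response to air. Overlapping mean curves do not rule this out. Merely raising the fill is insufficient, since shaken 5 mL vials tend to give less acetic acid than still ones and remain noisier.

Experience varies between laboratories, so she should first try four strains in six replicates under each setting. For every trait, she should calculate the within-strain coefficient of variation (100 × standard deviation / mean) and average over strains. She should then total kinetic and metabolite traits separately and favour the lowest totals. Once sugar is below 1.5 g/L, the wines should contain roughly 0.2–0.6 g/L acetic acid and 20–80 mg/L acetaldehyde.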